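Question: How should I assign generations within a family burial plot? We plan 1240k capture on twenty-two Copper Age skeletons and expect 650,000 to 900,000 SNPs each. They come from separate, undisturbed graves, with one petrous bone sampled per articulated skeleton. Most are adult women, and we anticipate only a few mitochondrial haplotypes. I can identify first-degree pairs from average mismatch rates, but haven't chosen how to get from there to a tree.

Best answer: People often worry about commingled bones and sampling someone twice, but your separate, articulated burials dispose of that.

The difficulty is that your alternatives have equal averages and differ in how sharing is distributed. You can condense a distribution into another single score, but then you can't see whether a high score reflects real structure or estimation error.

The usual score is k0, the fraction of the genome with no allele identical by descent, ideally zero for parent and child and about 0.25 for siblings. lcMLkin can overshoot enough to put the former inside the latter's cluster, even with over 500,000 SNPs each and otherwise clean clusters. The cause and error rate aren't established. Among your women, a mother could become a sister without any marker objecting.

Treat those clusters as provisional, and look at the distribution itself for every first-degree pair. Impute each person separately with GLIMPSE, run ancIBD, and plot how many segments exceed 12 cM against their combined length. A few huge segments spanning nearly all the autosomes mean parent and child. More pieces totalling about three quarters mean siblings.

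Then plot pseudo-haploid mismatch along each chromosome. With unrelated pairs averaging b, parent and child stay around 0.75b, while siblings have long tracts at 0.5b, 0.75b and b. Begin at 1 Mb and widen until the standard error, sqrt(p(1−p)/n) for n SNPs at mismatch rate p, is well under 0.25b.

Assign generations when both checks agree, using other relatives to decide who is the parent. Otherwise, report the pair simply as first-degree.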